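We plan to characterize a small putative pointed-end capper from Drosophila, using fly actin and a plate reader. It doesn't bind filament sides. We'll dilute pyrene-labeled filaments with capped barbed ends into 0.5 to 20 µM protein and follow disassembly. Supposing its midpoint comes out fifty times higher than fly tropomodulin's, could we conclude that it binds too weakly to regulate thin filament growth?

You would be measuring a process running backward and drawing a conclusion about it running forward. An inhibitor's midpoint describes the activity being watched, and keeping parts from leaving a structure is a different activity from keeping new ones out. The two can require very different doses.

Your plates will report subunit loss, while your claim concerns addition, so you could dismiss a good growth blocker. Some small cappers inhibit elongation at roughly 100 to 250 times lower concentrations than they need to slow depolymerization, enough to overtake tropomodulin. Nobody knows why. That evidence comes from one family in vitro, so for your fly protein it is only a suspicion.

Even with side binding excluded, though, you can't read the depolymerization midpoint as affinity. To settle the growth question, incubate the protein with seeds made from 0.8 µM F-actin and 8 nM capping protein, add 2 µM monomer (8% pyrene-labeled), and fit initial slopes. Start at a few nanomolar and continue until you bracket the midpoint, since even your lowest planned dose could be nearly saturating. Titrate fly tropomodulin alongside, and report the comparison in each assay separately.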